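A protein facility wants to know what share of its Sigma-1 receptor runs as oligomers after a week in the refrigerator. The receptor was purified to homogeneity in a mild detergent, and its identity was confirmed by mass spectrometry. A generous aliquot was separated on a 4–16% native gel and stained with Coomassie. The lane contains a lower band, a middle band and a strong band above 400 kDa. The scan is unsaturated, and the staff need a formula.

The formula follows from what produces the signal in each band.

Coomassie binds protein, so within its linear range a band's intensity is approximately k × m, where m is the protein mass and k is the staining response. Assemblies of the same protein have roughly the same k.

A band belongs in the calculation if its signal comes from the receptor. That becomes doubtful on heavily loaded native immunoblots of RIPA cell lysate, where the antibody can give a strong top band that persists in knockout cells. Here, the sample contains one purified, identified protein, which is stained directly. There is no lysate or antibody to supply that background, and purified Sigma-1 receptor can form large assemblies. All three bands therefore count, and ordinary densitometry applies.

1. Draw boundaries around the lower, middle and top bands, using the valleys in the lane profile.
2. Subtract the local gel baseline and integrate each peak. Call the intensities L, M and T.
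3. Add them. The total receptor mass in these bands is (L + M + T)/k.
4. Take the two slower bands as oligomers. Their combined mass is (M + T)/k.
5. Divide the oligomer mass by the total. The staining response cancels, giving an oligomer fraction of (M + T)/(L + M + T).
6. Report L/(L + M + T) for the smallest species. Also give T/(L + M + T) if the largest material is of separate interest.

Leaving out T would discard real receptor and underestimate the assembled share. The result is a fraction by mass, because a large particle binds more dye than a small one. It describes the stored preparation in this detergent and gel system, and it does not establish how many subunits each band contains.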